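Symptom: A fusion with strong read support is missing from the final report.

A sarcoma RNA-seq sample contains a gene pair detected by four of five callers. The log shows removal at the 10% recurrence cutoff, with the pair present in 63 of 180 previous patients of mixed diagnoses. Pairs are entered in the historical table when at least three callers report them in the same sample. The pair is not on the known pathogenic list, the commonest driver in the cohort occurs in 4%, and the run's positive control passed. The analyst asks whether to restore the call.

Action: Leave the call filtered. The pipeline is working as intended.

Explanation: A recurrence filter can wrongly delete a driver when its table counts a report from any caller. One prolific program's false calls then inflate the frequency of a pair that is seldom really present. Such a table has to be recounted using agreement within each sample.

This table already admits a pair only when three callers agree, so no single program could have produced the 63 entries. The frequency can be read at face value. It is 63 divided by 180, or 35%, and the 10% cutoff sits comfortably above the cohort's commonest driver.

Strong support in the current sample does not overturn that reading. Recurrent background, such as read-through transcription or misalignment between similar genes, can generate many reads and be reported by several callers. The exemption for known pathogenic pairs does not apply either.

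Record the pair as removed for recurrence, note its frequency, and continue reviewing the remaining candidates. There is no need to rebuild the table or change the cutoff.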